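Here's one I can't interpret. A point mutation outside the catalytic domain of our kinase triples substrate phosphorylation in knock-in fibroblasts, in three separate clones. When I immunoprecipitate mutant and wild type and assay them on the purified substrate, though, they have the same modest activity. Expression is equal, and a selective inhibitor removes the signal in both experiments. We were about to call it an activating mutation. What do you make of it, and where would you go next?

My best bet is that the mutation changes regulation or substrate access in cells. For now, I'd say it increases cellular substrate phosphorylation. I would test these possibilities in order:

1. The mutant meets its substrate more often, through altered localization or scaffold binding. Compare imaging, fractionation and proximity labeling, then test whether sending wild type to the same location reproduces the effect.

2. It escapes an inhibitor, or binds an activator better, and that partner washes away during the IP. Compare gentle and stringent washes. If the difference appears with gentle washing, identify the partners by mass spectrometry.

3. The assay hides real activation, because saturating substrate masks an affinity change or the antibody relieves autoinhibition. Titrate substrate and ATP within the linear range, and try another antibody or eluted enzyme. Detergent could also mask a difference: 1% Triton X-100 leaves LRRK1 weakly active despite good recovery, though your kinase may tolerate it. If you use Triton, compare lysis in 0.3% CHAPS, with Triton-free washes, and normalize activity to recovered kinase.

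4. The substrate is dephosphorylated more slowly. Add your inhibitor to cells and compare decay half-lives over about an hour.

Start with fractionation and the wash and detergent comparisons, and blot for an autophosphorylation site and a second substrate if available. A rise in all readouts favors greater kinase activity in cells, while a rise in just one substrate favors access.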